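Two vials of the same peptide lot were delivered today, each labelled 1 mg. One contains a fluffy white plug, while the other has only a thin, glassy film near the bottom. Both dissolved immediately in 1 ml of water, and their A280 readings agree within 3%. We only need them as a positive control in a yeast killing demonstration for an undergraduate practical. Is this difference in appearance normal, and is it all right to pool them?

Yes, that's normal, and it's fine to pool them. Freeze-dried peptide can end up as a fluffy plug or a glassy film, depending on how it froze and dried or whether it picked up a little moisture. A milligram is so little material that appearance is a poor guide to quantity. Both dissolved at once and their A280 readings agree within 3%, so you have essentially the same amount in each.

Combine them in a low-binding polypropylene tube and mix gently, giving 2 ml at a nominal 1 mg/ml. Split that into aliquots sized for one class and freeze them at −20 °C, thawing each on the day and keeping it on ice.

Try one aliquot with the class yeast beforehand to choose a dose that gives an obvious kill. If it's a typical cationic peptide, use washed cells in a low-salt buffer such as 10 mM sodium phosphate, because PBS or growth medium can mask the activity and spoil the demonstration.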